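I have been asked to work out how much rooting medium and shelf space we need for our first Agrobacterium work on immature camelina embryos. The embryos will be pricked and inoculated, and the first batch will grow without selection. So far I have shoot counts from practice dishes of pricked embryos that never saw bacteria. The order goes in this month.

My instinct is to take the practice yield and subtract something for infection damage. But that treats clean embryos as the best case, and in this explant inoculation after pricking can give two to three times as many shoots as pricking alone. I could run out of medium. Inoculating intact embryos would not warn me, since the boost seems to need the wound.

So I need a pilot that is both pricked and really inoculated, alongside untreated, pricked-only and inoculated-only groups. Each gets at least three dishes of 20 embryos, with 150 mg/L Timentin after co-cultivation and no hygromycin. A pricked, mock-inoculated group will show whether media and handling are responsible. The evidence for the boost is thin, so my own ten-week counts should decide.

Demand will be embryo number multiplied by shoots per starting embryo in the combined treatment. For this month's order I will allow three shoots per embryo, then recount during elongation before pouring rooting medium. Later batches on hygromycin will need their own estimate.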